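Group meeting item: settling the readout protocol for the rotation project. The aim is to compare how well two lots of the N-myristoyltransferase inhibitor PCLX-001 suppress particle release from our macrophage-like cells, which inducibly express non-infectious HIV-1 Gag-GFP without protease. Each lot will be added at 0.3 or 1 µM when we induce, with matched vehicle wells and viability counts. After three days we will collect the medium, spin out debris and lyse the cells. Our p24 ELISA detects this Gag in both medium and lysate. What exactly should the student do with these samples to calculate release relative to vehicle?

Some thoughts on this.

The usual measure is released Gag divided by total Gag, so the issue is whether the two ELISA readings represent those quantities. Gag made before treatment is a small concern, because myristoylation happens during translation and the inhibitor arrives at induction. The lack of protease is also harmless, since immature particles still bud and the ELISA recognises this precursor. Changes in cell number or Gag abundance are largely handled by including the lysate in the denominator.

Leakage matters more. Three days of N-myristoyltransferase inhibition can injure myeloid cells, and unmyristoylated Gag remains mainly in the cytosol, from which damaged cells can spill it. A debris spin leaves that soluble protein in the medium, where the ELISA would count it as release. Viability counts can flag injury but cannot correct the signal, and when budding is strongly suppressed, even modest leakage could dominate. The more potent lot might then look weaker. The size of this effect is uncertain, but it is plausible enough to justify separating the particles.

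The student should therefore layer a measured volume of clarified medium over 20% sucrose, spin at about 100,000 g for 90 minutes at 4°C, and dissolve the pellet in detergent buffer compatible with the ELISA. Pellet and cell lysate should be assayed within the linear range, with uninduced blanks subtracted, and each concentration converted to an amount per whole well.

Release efficiency is pellet Gag divided by the sum of pellet and lysate Gag. Each treated value is divided by the mean efficiency of its matched vehicle wells and multiplied by 100. The lots should be compared at each dose across independent inductions, relying on 0.3 µM if 1 µM causes substantial cell death.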